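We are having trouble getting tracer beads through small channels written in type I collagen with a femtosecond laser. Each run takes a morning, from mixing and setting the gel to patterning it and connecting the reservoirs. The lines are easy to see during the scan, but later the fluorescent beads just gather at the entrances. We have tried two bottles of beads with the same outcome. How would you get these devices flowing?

Most people would sonicate the beads or raise the pressure, but both assume there is still a lumen to enter. With casting and patterning in one morning, there probably is not. The lines you see during scanning contain cavitation bubbles, and young collagen closes behind them as they collapse.

Change the gel's age first. Cast onto surfaces treated with aminosilane followed by glutaraldehyde, let the collagen set, and store it hydrated for roughly 24 hours before it goes under the laser. Recalibrate in gel of that age at each depth you use, adjusting power divided by scan speed until you obtain lumens of 8–10 µm.

Judge the new channels only when they are free of gas, which takes anywhere from tens of seconds to two hours. Look for an open cross-section in confocal reflectance, then run 0.5 µm beads through a cell-free device.

The wait probably lets the network strengthen, though this is unproven, and the guidance comes from 4 mg/ml rat-tail collagen. If yours differs, repeat one pattern at several ages and see which reliably carries beads.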